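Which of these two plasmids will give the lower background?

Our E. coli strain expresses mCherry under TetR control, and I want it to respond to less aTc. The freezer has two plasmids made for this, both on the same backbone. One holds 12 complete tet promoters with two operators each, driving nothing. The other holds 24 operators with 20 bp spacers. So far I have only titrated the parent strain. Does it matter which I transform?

Best answer: Yes, expect lower background from the promoter plasmid. Both act as TetR decoys, but 24 bare operators capture more repressor than 24 inside promoters. The bare array should therefore respond to less aTc, at the price of higher background and smaller fold induction.

"Driving nothing" does not make a promoter inactive. RNA polymerase can still initiate there and may get in TetR's way. Spacing could also matter, and the evidence comes from a narrow set of conditions, so measure the gap in your strain.

Transform both plasmids and their empty backbone separately. Titrate each from zero to saturation, with several doses well below the parent's transition. Fit density-normalized fluorescence to αk + kIⁿ/(Kⁿ + Iⁿ), where I is the dose, αk the background, k the amplitude, K the midpoint and n the steepness. Fold induction is (1 + α)/α. Disregard K if the curve barely rises.

Pick the plasmid that lowers K enough with tolerable background. If the bare array is too leaky, shorten it. Verify the insert size by digest after passaging.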